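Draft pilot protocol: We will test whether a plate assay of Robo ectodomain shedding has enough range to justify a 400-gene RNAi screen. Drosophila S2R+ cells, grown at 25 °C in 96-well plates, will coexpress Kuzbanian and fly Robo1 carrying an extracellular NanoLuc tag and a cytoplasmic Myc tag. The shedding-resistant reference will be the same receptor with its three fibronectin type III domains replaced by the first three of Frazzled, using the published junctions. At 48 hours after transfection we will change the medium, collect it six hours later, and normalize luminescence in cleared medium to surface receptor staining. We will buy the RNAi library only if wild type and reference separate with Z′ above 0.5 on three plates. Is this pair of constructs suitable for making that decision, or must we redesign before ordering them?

I first wonder whether a Frazzled swap can resist shedding, since receptors of that family are themselves metalloprotease substrates. But borrowing three fibronectin domains is not the same as borrowing a cleavage site. These are the first three of Frazzled's six, away from its membrane-proximal region, where shedding would be expected. I have no good reason to reject the swap, and the pilot will show whether it releases too much signal.

Could the chimera look resistant merely because it reaches the surface poorly? Normalizing to surface staining addresses that, since staining intact cells for the extracellular portion reports the available receptor. Could dying cells swamp the signal? Changing and clearing the medium limits that background, and the same tag on both constructs means leakage should mostly narrow the separation. Neither calls for new DNA.

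That leaves the way a passing pilot could still lead to an empty screen. I would have assumed that the gap between two different proteins represents a range that RNAi can produce in the wild type. Some of that gap might reflect release independent of Kuzbanian, or overexpressed Kuzbanian might be hard to deplete enough. Those are only possibilities, and redesigning the reference would settle neither. A few wells with the protease knocked down would test the assumption directly, using the same plates and readout.

I would order the pair as designed, and I'm fairly confident it is suitable, though I can't predict that Z′ will clear 0.5. On the three pilot plates I would include wild-type wells treated with kuzbanian dsRNA or an irrelevant dsRNA on the intended screening schedule, and confirm that knockdown moves the signal well toward the reference before buying the library.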